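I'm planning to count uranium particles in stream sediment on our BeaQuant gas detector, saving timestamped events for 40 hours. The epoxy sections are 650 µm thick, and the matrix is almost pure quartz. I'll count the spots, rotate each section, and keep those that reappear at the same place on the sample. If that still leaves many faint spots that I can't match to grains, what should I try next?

Most people would blame background from radioactive host minerals, but nearly pure quartz contributes very little.

I'd look instead at your definition of a particle, which asks only for a spot attached to the sample. A test of outward form passes anything that happens to have that form. Plant virologists meet this when two separate virus shells, lying together, get counted as one properly fused twin particle.

Your impostors could be surface air pockets. Once a section exceeds about 100 µm, they can give weak hotspots with no radioactivity, probably through charge buildup and discharge. They rotate with the section, so your test would endorse them and your count would run high. Energy spectra won't reliably catch them either.

Use the first run's timestamps to plot each spot's counts in about 25 equal bins, including the opening hours. Uranium particles are steady. Pockets tend to build over 4–10 hours and then hold, whereas dust and electronic artifacts tend to start high and decline. Test flatness by chi-square, merging bins until they average more than five counts, and leave very sparse spots unresolved. Then find the rising spots on an electron micrograph, and treat a void beneath one as strong grounds for excluding it.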